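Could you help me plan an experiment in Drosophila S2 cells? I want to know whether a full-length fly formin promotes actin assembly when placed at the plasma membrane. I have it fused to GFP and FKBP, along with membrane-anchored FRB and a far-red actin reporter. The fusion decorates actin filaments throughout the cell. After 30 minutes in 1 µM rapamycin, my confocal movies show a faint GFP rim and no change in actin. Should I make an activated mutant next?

Hold off on the mutant, because too little formin has reached the membrane to test its activity. Actin may be retaining it, and rapamycin can only capture protein that reaches the anchor. You probably need to dismantle actin briefly, catch the released formin, and let the filaments regrow. Waiting a day in rapamycin risks toxicity.

1. Add free FKBP in another color and try rapamycin alone. If neither protein moves, check the drug and anchor. If both move well, skip depolymerization. If only free FKBP moves, continue.
2. Record a baseline in fresh cells, then add 1 µM rapamycin together with 500 nM latrunculin A.
3. Image at least once a minute for about 15–20 minutes. Begin washing when the formin is at the membrane and micron-sized actin nodes have appeared. These may last only about five minutes.
4. Wash three times within about three minutes, using medium at culture temperature with 1 µM rapamycin and no latrunculin. Leave the cells in it.
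5. Resume imaging immediately, since regrowth can start within two to three minutes, and continue for tens of minutes.
6. For both formin and actin, divide mean intensity in the outer 1 µm of the cell by mean cytoplasmic intensity. Inspect each region too, since cytoplasmic loss alone raises the ratio.
7. Repeat the pulse and washes without rapamycin.

If the relocated formin promotes assembly, expect more edge actin and less central actin than in the controls, which should rebuild their cytoplasmic network.

These conditions rest on limited work with one overexpressed formin, DAAM1, so adjust dose and timing by watching your own cells. You will be measuring recovery from depolymerization, which may differ from undisturbed assembly. Showing that the formin itself polymerizes actin takes further tests, such as recruiting an assembly-defective version.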